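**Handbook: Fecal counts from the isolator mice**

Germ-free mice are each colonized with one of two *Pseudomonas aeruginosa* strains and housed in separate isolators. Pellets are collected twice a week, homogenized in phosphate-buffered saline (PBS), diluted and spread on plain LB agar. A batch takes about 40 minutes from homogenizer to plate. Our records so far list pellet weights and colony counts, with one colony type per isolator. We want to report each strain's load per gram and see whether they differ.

The plates here are plain LB, so the usual PBS procedure is suitable. Trouble arises when *P. aeruginosa* spends about half an hour in PBS and then lands on LB agar containing triclosan. Many living cells can then fail to form colonies, to an extent that varies by strain. That calls for LB as the handling liquid or Vogel–Bonner minimal agar for selection. PBS alone does not measurably lower counts on this timescale, and these mice carry no other flora to select against. Proceed as usual.

1. Collect each fresh pellet into a sterile, preweighed tube and weigh it again. Pellets vary in size, so loads must be expressed by mass.
2. Homogenize in 1 mL of sterile PBS until no lumps remain. A clump of cells would give only one colony.
3. Make tenfold dilutions by transferring 20 µL into 180 µL of PBS, mixing and changing tips each time. Liquid carried on a used tip inflates later counts.
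4. Spread 100 µL of several dilutions on plain LB agar, since the load is not known in advance. Include a PBS-only plate to reveal contaminated diluent.
5. Incubate overnight at 37 °C and count plates with roughly 30 to 300 colonies. Sparser plates are noisy, and colonies merge on crowded ones.
6. Look for unfamiliar colony types, because LB would also support many isolator contaminants. Confirm that counts drop about tenfold per step as a routine pipetting check.
7. Calculate CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × pellet grams). This converts the plated portion back to the original material.
8. Compare the strains using log-transformed loads, keeping track of mouse and cage, because repeated pellets from one animal are not independent.

The counts can be reported as they stand, with no recovery correction or change of medium.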